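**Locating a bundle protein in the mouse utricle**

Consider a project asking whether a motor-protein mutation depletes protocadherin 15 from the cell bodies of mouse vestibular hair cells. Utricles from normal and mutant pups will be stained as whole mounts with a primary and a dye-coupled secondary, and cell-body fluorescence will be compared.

Depletion is visible only where normal tissue stains. In larval zebrafish, dye-coupled secondaries show bundle Cdh23 yet miss its cell-body pool. Whether mouse tissue behaves similarly needs checking.

Using one primary, stain wild-type utricles both routinely and with biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide. Include target-deficient and no-primary controls, and resolve any persistent signal in them first. Cell bodies blank both ways are uninformative. Keep the routine stain if both reveal the same pools, and compare genotypes by amplification if it alone reveals a specific cell-body pool.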